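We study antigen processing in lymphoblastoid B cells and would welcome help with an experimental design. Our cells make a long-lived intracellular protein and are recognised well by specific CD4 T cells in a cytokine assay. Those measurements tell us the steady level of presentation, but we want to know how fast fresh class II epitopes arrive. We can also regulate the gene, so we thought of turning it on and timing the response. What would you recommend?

Start with the gene already on and presentation steady. Class II can draw so gradually on a growing protein pool that an induction experiment overstates the renewal time by days.

You can reset surface recognition with acid, despite the common belief that this works only for class I. Rinse cells with PBS, then incubate them in pH 3.1 buffer containing 0.131 M citric acid and 0.066 M Na2HPO4. Use 20 minutes on ice, since the familiar brief exposure may be insufficient. Stop with excess complete medium and wash thoroughly.

Grow these cells in parallel with an untreated culture. Sample both immediately, several times that day and daily thereafter, halting presentation with 10 minutes in 1% paraformaldehyde, 10 minutes in 0.2 M glycine and a wash. In a nonsaturated T cell assay, recovery equals (treated − background)/(untreated − background), with antigen-negative targets supplying the background.

Experience is confined to a few nuclear-antigen epitopes. Before trusting yours, show that initial recognition is almost nil, that the cells survive and that peptide pulsing makes them stimulatory again.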